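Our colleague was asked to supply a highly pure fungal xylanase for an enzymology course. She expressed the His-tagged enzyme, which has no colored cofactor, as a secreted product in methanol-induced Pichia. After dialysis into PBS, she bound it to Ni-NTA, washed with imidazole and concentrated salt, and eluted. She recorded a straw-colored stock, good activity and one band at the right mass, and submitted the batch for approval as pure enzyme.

**Review:** The record shows that other proteins are largely gone, but it leaves the color unexplained. This enzyme should be colorless. Pichia cultures produce a yellow pigment that can adhere to secreted proteins, withstand both of her washes and leave the gel looking excellent. Broad absorbance around 400 nm would support that explanation.

She should repeat the purification on a small scale with one change. Between the imidazole wash and elution, the loaded resin should receive 20 column volumes of 1% lauryldimethylamine N-oxide (LDAO) in 20 mM Tris, 150 mM NaCl, pH 8.0, and then 30 column volumes of the same buffer lacking LDAO. The first solution lifts off the pigment, and the second clears the detergent. Neither more salt nor Triton X-100 would accomplish this.

The treatment is known to preserve yield only for certain nanobodies, so she needs an untreated xylanase control at matching concentration. I would approve the revised preparation once absorbance at 350–500 nm is undetectable, activity matches the control, and a gel shows little enzyme in the detergent wash.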